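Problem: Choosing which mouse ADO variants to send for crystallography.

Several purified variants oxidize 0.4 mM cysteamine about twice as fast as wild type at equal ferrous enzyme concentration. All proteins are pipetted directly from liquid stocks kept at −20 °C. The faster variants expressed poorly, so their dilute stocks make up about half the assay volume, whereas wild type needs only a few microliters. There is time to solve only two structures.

Likely cause: Stocks that stay liquid at −20 °C commonly contain 50% glycerol. The dilute variants would then be running in about 25%, enough to roughly double the efficiency of mouse ADO. Wild type receives too little to matter. Activation approaches sevenfold at 55%, probably through productive, two-point binding of cysteamine to the iron. Your ranking may therefore reflect the volume pipetted.

Action: Repeat the ranking before choosing.

1. Look up the storage recipe and calculate final glycerol as stock percentage × stock volume ÷ assay volume.
2. Bring every reaction to the same percentage. Do not balance with sucrose or PEG-200, or stabilize dilute proteins with BSA, because these inhibit.
3. Exchange the leading candidates and wild type into plain buffer. Measure initial rates in 0, 40 and 55% glycerol with gentle aeration and enzyme-free blanks. The effect is not widely replicated, and variants may respond differently.
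4. Confirm the rates by hypotaurine analysis, calibrated in each solvent.

Advance variants that still outperform wild type at matched glycerol.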